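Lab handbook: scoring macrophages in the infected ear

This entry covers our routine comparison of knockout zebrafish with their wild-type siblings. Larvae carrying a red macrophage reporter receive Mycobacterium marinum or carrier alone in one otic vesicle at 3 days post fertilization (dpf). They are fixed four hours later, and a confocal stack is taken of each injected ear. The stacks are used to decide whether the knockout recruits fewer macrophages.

Most people would first count the macrophages inside the vesicle, and here that is correct.

1. Confirm the age at injection. At 4 dpf, macrophages enter less readily and gather around the ear, so the surrounding tissue must be counted too. These larvae were injected at 3 dpf, when the interior count reflects recruitment.
2. Count the cells within the vesicle wall, because it provides a clear, repeatable boundary.
3. Subtract each genotype's mean carrier count from its mean infected count before comparing genotypes, because the injection itself attracts cells.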